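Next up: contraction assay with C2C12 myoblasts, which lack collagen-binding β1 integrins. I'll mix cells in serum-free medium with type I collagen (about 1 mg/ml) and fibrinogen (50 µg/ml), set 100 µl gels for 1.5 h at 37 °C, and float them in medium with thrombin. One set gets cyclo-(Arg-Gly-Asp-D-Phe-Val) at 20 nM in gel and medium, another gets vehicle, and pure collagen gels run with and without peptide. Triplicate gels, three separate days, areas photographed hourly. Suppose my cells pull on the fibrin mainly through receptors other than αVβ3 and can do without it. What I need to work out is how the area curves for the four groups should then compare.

Let's start with what connects the cells to the gel. Without collagen-binding β1 integrins, and without serum to supply bridging proteins, they have little grip on native collagen. Thrombin converts the fibrinogen to fibrin, which associates with the collagen fibres and gives the cells something to pull on. We are supposing that this grip works without αVβ3, so blocking αVβ3 should leave it intact.

Could the peptide also block the other receptors? Cyclic RGDfV prefers αVβ3 and has some activity against αVβ5, but substantial inhibition of adhesion through αVβ5 or α5β1 generally takes far more than 20 nM. We would need a large share of those receptors blocked to move the curve, which is unlikely at this dose, as is general cell rounding.

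Could pure collagen contract enough to hide the fibrin effect? Cells can secrete fibronectin and use it as a bridge, but over hours in serum-free medium we expect that contribution to be modest. The pure collagen pair will show its size.

We should also ask whether 20 nM fully blocks αVβ3 inside a gel, where the peptide competes with multivalent fibrin. It may not. That leaves our prediction unchanged, but it matters if we later argue backwards from an absent effect, which would need a higher dose or evidence that this dose blocks an αVβ3-dependent response.

So we draw two pairs of curves. The fibrin-containing gels, with vehicle or peptide, lose area together, perhaps after a short lag while fibrin forms, and reach about the same final size. The pure collagen gels, with or without peptide, stay together near their starting area or shrink only slowly. The clear gap is between fibrin and no fibrin, with little or no peptide effect in either pair.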